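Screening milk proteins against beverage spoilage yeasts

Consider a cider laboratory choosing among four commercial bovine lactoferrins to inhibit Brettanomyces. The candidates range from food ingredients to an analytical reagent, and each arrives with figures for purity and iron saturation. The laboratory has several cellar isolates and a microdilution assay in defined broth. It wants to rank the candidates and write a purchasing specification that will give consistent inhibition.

A ranking drawn from the certificates would treat products with equal unused iron capacity as equally potent. In fact, largely intact lactoferrin can be about 16 times weaker than fragment-rich dairy material, and can stay so when stripped to a lower saturation. Certain fragments probably inhibit yeasts much better than the whole protein. Source and iron must therefore be examined separately.

1. Establish each lot's fragment profile, which is the most important step. Run SDS-PAGE with about 2 and 100 μg per lane, inspect the heavy lane near 15, 20–30 and 50–60 kDa, and confirm by MALDI-TOF. Even reagent grades can contain fragments.
2. Divide every product into three portions, and keep one untreated. Deplete the second by dialysing for one day against pH 3 citrate and one day against water. Load the third with ferric nitrilotriacetate at two irons per protein, then dialyse.
3. Determine protein again, because dilution in the bag resembles lost activity. Measure iron by ICP-MS, and calculate percent saturation as 100 × moles of iron / (2 × moles of lactoferrin).
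4. Assay all portions together with one medium and endpoint. Go up to about 1,024 μg/ml so that weak products are less likely to fall off the scale.
5. Estimate the iron effect within each product and the source effect across depleted portions. A single twofold difference is inconclusive.

A potent powder may keep its activity through dialysis and lose it on loading. This does not prove that sequestration explains its advantage. Fragments can remain in the bag, and iron-loaded protein resists proteolysis, which may reduce peptide release. To test their role directly, assay size fractions or a controlled digest of intact protein.

The fragment explanation is correlational, and the size of the gap rests on few products. Specify fragment profile and measured MIC alongside saturation, and verify performance in cider, which may differ from broth.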